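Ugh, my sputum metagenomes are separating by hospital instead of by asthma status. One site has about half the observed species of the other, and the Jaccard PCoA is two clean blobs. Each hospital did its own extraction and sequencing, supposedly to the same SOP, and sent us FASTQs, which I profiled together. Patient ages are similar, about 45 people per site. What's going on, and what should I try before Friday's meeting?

This is most likely a technical site effect, and I'd check usable depth first. Sputum is mostly human DNA, so differences in sequencing output or host fraction can easily halve richness, and Jaccard is very sensitive to missed rare species.

Today, plot observed species against non-human read count, coloured by hospital. If both sites follow one curve, trim to the same read length, subsample the non-human FASTQs to a common depth and profile again.

Also ask whether and how each hospital removed human reads. Stringent filtering (Bowtie2 very sensitive local, mates unpaired) could cause a gap this large by dropping rare species, which may be real or human artefacts. If filters differed, rerun both sites' raw reads under both default and stringent settings and see whether the gap closes.

If the gap persists, look at which species differ. Fewer tough Gram-positives at one site suggests weaker lysis, extra Ralstonia or Bradyrhizobium suggests reagent contamination, and extra oral species suggests more saliva. Email both labs now for their blanks and what they actually did about plug selection, host depletion and bead beating. Contaminants can be filtered out, but processing bias needs modelling or, eventually, re-extraction in one lab.

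For Friday, tabulate asthma status by hospital. If both have cases and controls, run a Bray-Curtis PERMANOVA with site entered before asthma and permutations restricted within site, then check whether effects agree between hospitals. If one supplied nearly all the cases, no batch correction can separate the two.

Bring that table, the depth plot and the ordinations before and after subsampling. Asthma effects are often subtle, so don't expect two new blobs.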